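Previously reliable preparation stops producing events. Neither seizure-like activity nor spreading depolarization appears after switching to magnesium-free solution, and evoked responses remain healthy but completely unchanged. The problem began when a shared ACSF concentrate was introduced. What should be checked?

Check whether the shared concentrate contains magnesium. Removing magnesium should enlarge and prolong evoked responses and add population spikes, so completely unchanged responses strongly suggest that it is still reaching the slice. Many ACSF stocks include it, and omitting the usual addition then leaves 1 to 2 mM in the bath.

1. Read the recipe and preparation record for magnesium sulfate or chloride, and ask whoever made the batch what went in.
2. Make magnesium-free ACSF from individual salts using the old recipe, and apply it to a slice that has just failed. Responses should broaden within about 20 minutes, with spontaneous events usually following within an hour. Recovery identifies the concentrate as the cause, whatever its label says.
3. If responses broaden but events remain absent, check potassium, calcium and temperature against the old conditions. Lower potassium, higher calcium or a cooler bath can each suppress events.
4. If responses still do not change, run dye through the line without a slice to confirm that the bath exchanges and that normal ACSF is not leaking through the valve.

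The lasting fix is a labelled 10x stock without magnesium or calcium, with each added as needed on the day. Flag all experiments since the stock changed, because their magnesium-free condition may be invalid.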